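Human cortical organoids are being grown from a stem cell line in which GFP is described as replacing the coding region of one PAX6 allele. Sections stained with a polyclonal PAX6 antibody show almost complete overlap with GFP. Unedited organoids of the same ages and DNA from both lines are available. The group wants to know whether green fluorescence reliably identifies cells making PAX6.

An antibody reports epitopes, whichever protein carries them. If editing left a recognized PAX6 fragment joined to GFP, then stained cells comprise those making native PAX6 plus those making reporter. Every green cell belongs to that set, so overlap approaches 100% for good and bad reporters alike.

This explanation makes testable predictions. Normally nuclear staining should follow GFP into the cytoplasm in single confocal planes, unlike in unedited organoids. Sequencing from the 5′ untranslated region into GFP should reveal in-frame residues found in the immunogen. Finally, that fusion should stain when expressed in other cells, while plain GFP should not.

If recognition is confirmed, native protein must be measured where the fusion is absent, with an independent marker such as SOX2 linking the samples. Let X be PAX6 in unedited organoids, including dim nuclei, or GFP in edited ones. Calculate composition as N(X+ and SOX2+)/N(X+) and coverage as N(X+ and SOX2+)/N(SOX2+). Compare both at matched ages spanning a change in PAX6 expression. Agreement supports fidelity across the population without establishing it for each cell.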